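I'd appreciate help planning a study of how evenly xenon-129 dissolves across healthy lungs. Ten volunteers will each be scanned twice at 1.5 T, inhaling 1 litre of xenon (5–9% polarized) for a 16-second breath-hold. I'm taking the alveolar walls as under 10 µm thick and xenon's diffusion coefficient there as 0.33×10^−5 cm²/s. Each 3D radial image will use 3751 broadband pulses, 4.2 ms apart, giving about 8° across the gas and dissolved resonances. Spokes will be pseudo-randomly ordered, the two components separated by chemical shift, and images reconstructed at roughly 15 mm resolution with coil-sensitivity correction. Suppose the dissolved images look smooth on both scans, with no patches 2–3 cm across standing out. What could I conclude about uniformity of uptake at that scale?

Let's set the rate at which we spend magnetization against the rate at which it returns. Each 8° pulse leaves cos 8°, or 99.03%, so we lose a factor of e every 102 pulses, about 0.43 seconds. Diffusion refills a 10 µm wall from both sides with a time constant of L²/π²D, roughly 30 ms. Replenishment therefore easily keeps up, provided the alveolar gas stays polarized.

But our pulses are broadband, so the gas also receives 8° every time. That reservoir, roughly fifty times the dissolved pool, drains with the same 0.43-second constant, and nothing restores it during the hold. We have about 10% left after one second and 1% after two. Separating the components by chemical shift afterwards cannot recover what we have spent.

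Now we can count useful spokes. Resolving 15 mm over a roughly 40 cm field needs about 2,200, whereas only the first 100–200 carry much signal. Those fully sample only features of roughly 5–7 cm and larger. Pseudo-random ordering spreads them evenly, so we may still get a plausible lung shape, but finer detail is buried in streaks and in noise from some 3,500 nearly empty spokes. Our average signal is under 3% of its starting value. Any filtering that makes this presentable also removes 2–3 cm patches, and will do so on both scans.

We could therefore conclude essentially nothing about uniformity at 2–3 cm, because patchy lungs could look equally smooth. We should use frequency-selective pulses that give the dissolved resonances 8° and the gas a small fraction of a degree, acquiring ventilation separately or with very low flips. Even 0.5° on the gas would cost only about 13% over the scan. We should then confirm that the k-space centre signal persists through the hold, and that simulated 2–3 cm defects survive reconstruction at the measured noise level.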